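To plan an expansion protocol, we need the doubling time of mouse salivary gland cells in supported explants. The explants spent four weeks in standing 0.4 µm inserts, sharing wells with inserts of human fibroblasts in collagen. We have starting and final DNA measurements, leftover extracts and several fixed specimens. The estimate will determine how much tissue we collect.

Fibroblasts can colonize an adjacent insert within about three weeks. Measured DNA is therefore T = R + S, where R is recipient DNA and S comes from incoming cells. Net doubling time is t × ln(2)/ln[(T − S)/R₀], for duration t and starting DNA R₀. Wrongly assuming S = 0 makes growth look too fast.

Crossover evidence is qualitative and labs report differing results, so check your specimens first. Measure S by human-specific qPCR on extracts that include surface layers, with source tissue and unexposed explants as controls. Subtraction corrects the DNA total, but cannot show that growth was contact-independent.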